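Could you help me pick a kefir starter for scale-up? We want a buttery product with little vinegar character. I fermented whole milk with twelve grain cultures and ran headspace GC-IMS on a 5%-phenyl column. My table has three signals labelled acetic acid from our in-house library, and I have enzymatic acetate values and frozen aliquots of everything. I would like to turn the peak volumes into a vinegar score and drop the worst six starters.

These labels come from matching retention and drift times, which ethyl acetate and diacetyl can share with the acid's three peaks. Acetic acid itself may be invisible even at 700 mg/L, so your score could penalize buttery starters. Overlap differs between labs, so run all three standards separately. Then measure a low-yeast fermented milk with at least as much assayed acid. If the signals are missing, score vinegar from your enzymatic values and tentatively relabel peaks matching the aroma standards. Should diacetyl overlap, try a drift tube near 120 °C or a polar column before ranking butteriness.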